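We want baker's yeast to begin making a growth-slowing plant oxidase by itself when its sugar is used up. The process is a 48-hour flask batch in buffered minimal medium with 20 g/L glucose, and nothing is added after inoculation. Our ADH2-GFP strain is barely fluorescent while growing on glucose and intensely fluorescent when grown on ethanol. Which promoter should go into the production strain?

Harvested protein reflects synthesis accumulated while a promoter is active. On ethanol, ADH2 works throughout growth. In your batch it starts only as glucose disappears, when translation may be limited, so expect perhaps thirtyfold less expression.

You therefore need a promoter that rises across that transition. HXT7 peaks near 24 hours and SSA1 near 48, making SSA1 your first choice. Its evidence is limited to reporters, so follow all three GFP fusions through your actual batch. Keep the two best combining low early and high late signal, then compare oxidase titre and growth.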